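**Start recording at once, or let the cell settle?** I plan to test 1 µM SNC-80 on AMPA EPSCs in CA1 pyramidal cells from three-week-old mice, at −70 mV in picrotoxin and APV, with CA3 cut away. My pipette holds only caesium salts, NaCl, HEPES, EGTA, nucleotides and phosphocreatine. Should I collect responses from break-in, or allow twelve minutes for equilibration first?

**Best answer.** People will warn you about bursting in picrotoxin, but removing CA3 largely deals with that. Think instead about what equilibration means: you are replacing cytoplasm with a much simpler mixture. Any regulator that diffuses out takes its influence with it, and a drug that acts by opposing that regulator has nothing left to oppose.

Your mixture lacks polyamines, which hold back calcium-permeable AMPA receptors. EPSCs can more than double as they leave, and SNC-80, which seems to relieve that block, may then look inert. Waiting would conceal the reason.

So record from break-in, and add 100 µM spermine to the pipette, even at −70 mV. Divide the mean EPSC at 10–15 minutes by the mean for the first 30 seconds, looking for a value near one, then apply the drug for 10–20 minutes. Under these conditions δ agonists, like tianeptine, can enhance EPSCs with inhibition blocked. Direct µ enhancement is disputed, so any µ agonist needs trying with and without picrotoxin. Other labs' findings are mixed, so check the spermine dependence by interleaving cells with your original internal.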